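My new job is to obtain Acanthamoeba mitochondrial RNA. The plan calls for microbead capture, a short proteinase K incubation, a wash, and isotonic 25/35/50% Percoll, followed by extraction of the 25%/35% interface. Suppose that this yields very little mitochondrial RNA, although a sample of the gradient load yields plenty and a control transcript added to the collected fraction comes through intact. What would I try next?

RNase in the extraction would be everyone's first suspect, but it should have attacked the control transcript too.

That points me back to the separation, where we would be choosing a fraction by habit just after altering the outside of the particles. A customary band position belongs to the particle together with everything stuck to it. If some of that baggage is light, removing it makes the remainder denser, however little the treatment itself digests.

Our mitochondria probably come with buoyant pieces of other organelles, fastened by proteins that proteinase K cuts. I would then be extracting the layer that they had passed through. I might blame poor lysis, or grow more cells, while pouring the RNA away with the rest of the gradient. Searching higher because the beads might have come off would also be wasted effort, as untreated mitochondria reach the same interface with or without beads.

I would look lower first. After this digestion, Acanthamoeba mitochondria collect at 35%/50%, and can do so with both membranes whole. I'd split a preparation, digest half for 10 minutes at room temperature, chill it, add PMSF to 0.5 mM and wash. Both halves would spin at 42,000 g for 60 minutes at 4 °C. I'd take about 2 mL from each interface through the tube wall, assay a mitochondrial transcript and a contaminant marker, and check protease protection. If those confirm the move, I'll extract treated preparations from 35%/50%.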